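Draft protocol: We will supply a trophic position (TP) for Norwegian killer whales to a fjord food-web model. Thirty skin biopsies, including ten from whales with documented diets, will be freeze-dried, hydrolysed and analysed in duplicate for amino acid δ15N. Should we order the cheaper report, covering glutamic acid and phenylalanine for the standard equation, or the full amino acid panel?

Comments: The cheaper report commits us to a conversion calibrated in other organisms. Such a conversion assumes that a signal moves away from its reference by a fixed amount per step. Where the real steps are smaller, it counts too few.

In this skin, the Glu − Phe gap widens less than assumed, partly because phenylalanine, the reference, appears to rise too. Expect a TP near 2, which would enter a top predator in the model as a grazer.

Order the full panel, because proline gives plausible values in this population. Results from other labs are mixed, and the proline formula can misrank species, so proceed as follows.

1. Discard peaks below the size at which duplicates begin to diverge.
2. Calculate TP = 1 + (Pro − Phe − 3.1)/4.5 for each whale.
3. Check the ten documented animals against one plus the diet-weighted mean TP of their prey. If the estimates miss badly, keep them out of the model.
4. Report an uncertainty of about 1.5 levels at TP 4, and compare animals only within this population and tissue.
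5. If the model needs finer feeding groups, cluster the multi-amino-acid profiles and label them from the documented whales. Do not fall back on threonine, which is undependable in skin.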